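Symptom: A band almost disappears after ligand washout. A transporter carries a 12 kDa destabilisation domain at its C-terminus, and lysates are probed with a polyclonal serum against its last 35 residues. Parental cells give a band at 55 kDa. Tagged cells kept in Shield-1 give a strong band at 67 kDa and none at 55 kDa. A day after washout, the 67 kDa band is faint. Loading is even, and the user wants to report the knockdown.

Likely cause: The transporter has been degraded as intended.

Reasoning: A serum against a short tail can lose all binding once a tag is attached to that tail. When this happens, the fusion band is missing even with stabilising ligand, and an empty lane says nothing about depletion. In this case, cells kept in Shield-1 show a strong band at the native mass plus the tag mass. The serum evidently recognises the fusion and is suitable for measuring its loss. No replacement antibody is needed.

Action: Quantify the blot in the normal way.

1. Run both tagged samples beside serial dilutions of the Shield-1 lysate to find the linear range and detection limit.
2. Subtract background from each 67 kDa band and divide by that lane's loading signal.
3. Calculate knockdown as 1 − (washout signal / Shield-1 signal).
4. Repeat with independent cultures, and report the value with its spread and the washout time. If the faint band is below the measurable range, give the knockdown as a lower bound.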